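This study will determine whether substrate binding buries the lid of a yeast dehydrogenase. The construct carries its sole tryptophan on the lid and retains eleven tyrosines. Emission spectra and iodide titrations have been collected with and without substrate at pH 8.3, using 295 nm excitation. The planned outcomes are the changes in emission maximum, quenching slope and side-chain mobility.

Each recorded intensity combines lid emission with that of any ionized tyrosines. These can form at pH 8.3, absorb at 295 nm and emit at 340-345 nm. They would survive buffer subtraction, mask burial and make each initial slope an intensity-weighted average.

Interpretation will therefore wait for a tryptophan-free control, measured with and without substrate at matching concentration, pH and settings. The size of the quenching bias is poorly established, so the control will also receive iodide. Negligible emission will permit conventional analysis.

If the control emits, we will fit its pKa from absorbance at 295 nm, using free tyrosine as a reference and checking purity, folding and cofactor state. Difference spectra will count as approximate. Our conclusions will instead rest on enzyme carrying 7-azatryptophan in the lid, produced in a tryptophan auxotroph, excited at 310-320 nm and observed near 380 nm. We will require unchanged activity and kinetics, and no band from unlabelled enzyme.

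Anisotropy will be fitted to r(t) = r₀exp(−t/θ). A shift from about 1 ns to the protein's tumbling time will indicate immobilization, which alone cannot prove burial.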